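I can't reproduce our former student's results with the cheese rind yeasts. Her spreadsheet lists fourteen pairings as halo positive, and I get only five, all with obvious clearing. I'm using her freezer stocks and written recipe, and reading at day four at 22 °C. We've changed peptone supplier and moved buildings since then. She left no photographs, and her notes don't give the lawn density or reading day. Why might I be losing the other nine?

My best bet is that the nine are weak interactions that your conditions or scoring miss. Getting only obvious halos suggests that the assay works but is less sensitive than hers.

Lawn density is the first suspect, because a heavy lawn hides small zones. Try about 100,000 cells per mL of seeded agar, plus tenfold above and below, with heavy spots of fresh producer cells. Reading day and scoring come next. Narrow zones can be overgrown by day four, slow ones may appear later, and she may have counted any thinning as positive. Photograph daily from day two to day seven, scoring clear and hazy zones separately. Adding 0.003% methylene blue helps reveal a rim of dead cells.

Her "halo" might also include white, raised rings. A lawn can respond to a killer late by forming elongated cells, with no clearing or blue staining. How often this happens is unknown, but it's cheap to keep the plates for about two weeks. If a ring appears, score it separately from killing and compare its cells under the microscope with distant lawn and lawn beside a toxin-free control.

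After that I'd suspect the medium, since different peptone or water can shift the pH, and many killer toxins work only around pH 4 to 5. Measure your finished agar and compare it with a batch buffered to pH 4.5 with citrate phosphate, autoclaving the agar separately so that it sets. Check whether her recipe includes salt, too, as Debaryomyces killing often improves with a few percent NaCl. Put a thermometer beside the plates, because a warmer spot in the new building could weaken the toxins.

To separate these quickly, run three missing pairings and one reliable positive at all three densities, on current and buffered medium, at 20 °C. If nothing returns, try the old peptone and added salt. Also look at the pattern in her spreadsheet. If the nine share a producer or tester, restreak that stock, check its identity and test several colonies, since it may be mixed or have lost its killer trait.

A short message asking her how she made and scored the lawns, and what her halos looked like, could save you all this. If the nine stay negative, report the five as confirmed and the rest as not reproduced under your conditions.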